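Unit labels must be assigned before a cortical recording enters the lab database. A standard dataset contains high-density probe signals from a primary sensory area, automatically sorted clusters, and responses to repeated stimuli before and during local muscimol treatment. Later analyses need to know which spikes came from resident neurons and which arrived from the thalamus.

1. Review rejected clusters. Automatic curation can discard axons for being small, broad in spread or multipeaked.
2. Build an offset-corrected average on every channel from as many as 50,000 spikes. View several milliseconds, saturating the scale near 5 µV, to reveal weak components.
3. Flag brief spikes followed by a second peak over 1 ms long and over 10 Neuropixels 1.0 channels wide. Narrowness is insufficient, since local cells can also have brief spikes.
4. Calculate retained fraction = treated rate/baseline rate for units with unchanged waveforms. Never label a unit cortical just because this is low. Thalamic axons can fall by around 80%, while local neurons approach zero.
5. Enter flagged units as putative axons if they go on firing beside nearly silenced cells. This comparison matters most, because underdosed neurons also remain active. Leave contradictory cases unassigned.
6. Where feasible, confirm by silencing the corresponding thalamic nucleus, which should stop the residual activity.

Other groups have had mixed outcomes, so verify these labels in your preparation before relying on them.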